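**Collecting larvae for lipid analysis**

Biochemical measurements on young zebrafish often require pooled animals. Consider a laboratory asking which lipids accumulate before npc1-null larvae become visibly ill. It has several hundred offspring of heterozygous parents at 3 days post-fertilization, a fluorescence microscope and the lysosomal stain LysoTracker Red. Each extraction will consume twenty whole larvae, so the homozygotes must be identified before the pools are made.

The fluorescence of a stained larva reflects both the dye it took up and the dye it has since lost. Just after staining, npc1 mutants are only slightly brighter than their siblings. In clean water, however, sibling olfactory placodes fade, while mutant placodes remain bright for several hours, presumably because their lysosomal compartment is enlarged.

Choosing the brightest larvae immediately therefore admits siblings, which make up three quarters of the clutch. Their tissue dilutes any lipid difference, and the error cannot be undone after homogenization. Selection should instead rest on retention.

1. Wash the larvae twice in egg water, and carry known wild types through every step.
2. Incubate them in 1 µM LysoTracker Red DND-99 for one hour, protected from light.
3. Wash them three times.
4. **Keep them in dye-free egg water for two hours at 28.5°C in darkness.** This interval creates the contrast, and brief washes are no substitute. Start large collections in staggered batches to keep it constant.
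5. Anesthetize small groups with 0.16 mg/ml tricaine, and view the two placodes anterior to the eyes in the red channel.
6. Verify that the wild types are dim. Otherwise, renew the water and extend the wait.
7. Collect larvae with persistently bright placodes, and rinse them before pooling.

Roughly one larva in four should qualify, and a much larger share points to incomplete washout. Comparison pools should undergo identical staining. Dim siblings cannot be labeled wild type, since they include heterozygotes and possibly missed mutants.

The selected group can be nearly all homozygous, but support for the method is limited to one null allele. Before committing samples, score a trial batch after one, two and three hours and genotype both classes. Choose the interval by purity (mutants selected divided by larvae selected) and recovery (mutants selected divided by all mutants). Other ages, weaker alleles and other lysosomal mutants need their own validation.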